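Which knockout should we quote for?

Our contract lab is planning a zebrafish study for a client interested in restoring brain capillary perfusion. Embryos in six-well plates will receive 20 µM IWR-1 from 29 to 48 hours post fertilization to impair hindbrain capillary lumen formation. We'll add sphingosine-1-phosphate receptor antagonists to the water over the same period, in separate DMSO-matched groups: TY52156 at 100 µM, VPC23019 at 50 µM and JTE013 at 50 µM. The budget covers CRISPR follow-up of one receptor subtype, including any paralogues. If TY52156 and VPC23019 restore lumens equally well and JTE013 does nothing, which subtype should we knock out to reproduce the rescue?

Assigning a receptor from an antagonist panel depends on each drug keeping its advertised selectivity. TY52156 is labelled as blocking S1P3, VPC23019 as blocking S1P1 and S1P3, and JTE013 as blocking S1P2. Taken literally, the overlap points to S1P3. Those labels, though, describe mammalian receptors exposed to known concentrations, generally in the low micromolar range or below.

Neither condition holds here. Zebrafish receptors differ in sequence, and small changes in a binding pocket can alter which subtype a drug prefers. TY52156 is also being used at 100 µM, roughly a thousand times its binding constant at mammalian S1P3. Poor uptake could lower the tissue concentration considerably, but we cannot assume it lands in a selective range. Equal rescue therefore suggests a shared target without naming it, and S1P1 remains a candidate.

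Biology helps to separate the two. S1pr1 is prominent in developing brain endothelium, where it stabilizes VE-cadherin junctions. Capillaries must rearrange those junctions to connect and open a lumen. If suppressing Wnt with IWR-1 lets this stabilizing signal act too strongly or too early, blocking S1pr1 would restore lumens. S1P3 has vascular roles too, but its case rests mainly on the doubtful drug label.

The other concerns change little. Matched DMSO accounts for the solvent. An inactive JTE013 cannot exclude S1P2, but gives no reason to pursue it. Two chemically different drugs could both act outside this receptor family, although that is a less economical explanation. Finally, a knockout removes the receptor throughout development, so it might cause vascular defects that nineteen hours of inhibition would not.

Quote for s1pr1. I favour it moderately over S1P3, because it fits the biology and TY52156 risks being nonselective at this dose in fish. Score the knockouts both with and without IWR-1, so that any defect from losing the receptor is not mistaken for failed rescue.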